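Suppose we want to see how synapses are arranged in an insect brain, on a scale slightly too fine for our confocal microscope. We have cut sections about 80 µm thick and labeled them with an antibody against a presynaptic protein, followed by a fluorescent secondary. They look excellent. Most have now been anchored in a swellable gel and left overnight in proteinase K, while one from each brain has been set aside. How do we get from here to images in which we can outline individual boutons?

An expanded image is made from whatever fluorescence survives gelation and digestion, spread through a much larger volume. Stretch each axis 3.3-fold and you dilute that remainder about 36-fold. If we go straight into water, our excellent sections may become very dim.

So we stain again first. You might object that the protease has left nothing to bind, but a second round can substantially improve the signal. Surviving epitopes may be easier to reach, or fresh secondary may attach to retained pieces of primary.

Wash out the enzyme with PBS. Repeat the primary at its original concentration and duration, wash, and apply secondary at 1:250 for two days at 4 °C. Wash again, and only then expand through six 15-minute water changes. Put at least four extra days in your calendar.

The support for this is qualitative and comes from honeybee brain, so other epitopes or harsher digestion may behave differently. With a new antibody, compare once-stained and twice-stained gels at matched settings, alongside a control that never receives primary.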